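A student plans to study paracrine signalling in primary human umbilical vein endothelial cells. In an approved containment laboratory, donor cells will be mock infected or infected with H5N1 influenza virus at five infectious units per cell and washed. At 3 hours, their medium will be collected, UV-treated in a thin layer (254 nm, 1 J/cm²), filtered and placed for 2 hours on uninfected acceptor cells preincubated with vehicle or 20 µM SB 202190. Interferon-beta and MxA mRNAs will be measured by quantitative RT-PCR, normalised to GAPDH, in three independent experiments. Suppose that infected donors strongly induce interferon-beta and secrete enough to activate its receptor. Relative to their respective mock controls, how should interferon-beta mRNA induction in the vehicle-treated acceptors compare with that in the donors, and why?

I'll follow the signal from the donors, where viral RNA activates RIG-I, then IRF3 and NF-κB, switching on interferon-beta. That RNA and the interferon mRNA mostly stay behind in the cells, while the secreted protein travels with the medium.

Could virus travel too? Filtration would not reliably remove it, but washing removes most inoculum, three hours is too early for much progeny, and 1 J/cm² in a thin layer far exceeds what inactivates influenza. Rivalling the donors would require infecting a substantial share of acceptors, which is very unlikely. The UV could also damage some interferon, but that would mainly weaken the MxA response.

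In the acceptors, surviving interferon binds its receptor and activates STAT1, STAT2 and IRF9. This complex induces MxA, but it does not appreciably drive the interferon-beta promoter. It can prime cells by raising RIG-I and IRF7, yet those still need a viral trigger.

I therefore expect interferon-beta mRNA in vehicle-treated acceptors to stay at or near mock levels, far below the strong induction in donors, because the acceptors receive the cytokine without the infection that induces it. MxA should rise, making it the useful readout for successful transfer and for the effect of SB 202190.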